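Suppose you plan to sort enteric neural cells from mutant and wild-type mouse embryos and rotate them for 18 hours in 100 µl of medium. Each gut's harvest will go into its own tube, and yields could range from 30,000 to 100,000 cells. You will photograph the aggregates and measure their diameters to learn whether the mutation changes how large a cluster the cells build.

First, bring every suspension to the same starting density. The reason follows from how a diameter comes about.

A tube of volume V at density c holds cV cells. If a fraction f joins aggregates, and each cell occupies a packed volume v, the total aggregate volume is fcVv. Dividing this among N similar spheres gives Nπd³/6 = fcVv, so

d = (6fcVv / πN)^(1/3).

More cells would give larger spheres if N, f and v stayed fixed, but nothing in a rotating tube fixes N. In embryonic quail enteric neural cells rotated for 18 hours, diameter is roughly constant from 0.17 to 0.5 million cells/ml, while 0.67–1.0 million gives smaller, much more numerous aggregates. Using each whole harvest could therefore make a difference in yield look like an effect of genotype.

The equation allows more than one route to a smaller d. Many early clusters might compete for cells, raising N, or exhausted medium might lower f. The cause is unsettled, and matching density helps in either case. The effect isn't established in mouse cells, so check for it as you set up.

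1. Count each preparation, taking 0.3 million cells/ml, or 30,000 cells per tube, as your provisional standard.
2. Split one preparation, pooled if necessary, into triplicate tubes at that density and at the highest you would like to use.
3. At 18 hours, add a live/dead stain and image each whole sample. Count and size compact aggregates, tallying loose clusters and free cells separately.
4. If size, viability and the unincorporated fraction agree, either density will do. If only size falls, dilute or accept smaller aggregates. If proportionally more cells die or stay unincorporated, dilute. This tells you whether density matters, without telling you why.
5. Run both genotypes at the one chosen density, with the same incubation time, rotation speed and sorting gates.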